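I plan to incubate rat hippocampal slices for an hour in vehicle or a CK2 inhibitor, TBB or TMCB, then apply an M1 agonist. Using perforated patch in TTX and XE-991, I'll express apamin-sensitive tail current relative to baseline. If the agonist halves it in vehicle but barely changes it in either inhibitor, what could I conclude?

Most people would ask about rundown from dialysis, but your perforated patch limits that. Attribution by blocker is the subtler issue, because it fails when a second affected process feeds the measurement. Clodronate liposomes aimed at abdominal macrophages also kill liver macrophages, so outcomes involving both get credited to one population.

With CK2 inhibitors, the vulnerable measurement is EPSP decay. They can prolong it even with SK channels blocked, and normalization hides the shift, so TBB can seem to stop an agonist that still inhibits SK. Labs differ on this, so such a block needs checking against SK current.

Your experiment already is that check. You evoke no EPSP, and apamin subtraction isolates SK. Go ahead and compare the fraction remaining across groups, with confidence intervals. Values near 1 in both inhibitors, clearly above vehicle, would support a requirement for CK2.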